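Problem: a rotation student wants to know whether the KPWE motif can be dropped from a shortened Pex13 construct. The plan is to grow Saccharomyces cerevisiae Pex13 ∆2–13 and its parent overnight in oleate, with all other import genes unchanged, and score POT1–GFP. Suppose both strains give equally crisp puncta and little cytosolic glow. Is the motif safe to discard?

The telling detail is that PEX7 is unchanged. At native abundance, Pex7 hides this deletion's defect. With roughly ten times less, the mutant imports PTS2 cargo poorly while its parent carries on normally.

Remedy: place a tetracycline-responsive riboswitch immediately before the PEX7 start codon in both strains, and give Pex7 a single C-terminal FLAG tag. Induce for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40, with 250 µM tetracycline. Image these alongside cells with native Pex7, scoring POT1–GFP and the PTS1 control RFP–FOX2. Blot the same cultures to verify equal depletion.

For supporting evidence at native expression, clear lysates at 2,000g, pellet at 20,000g, solubilize, and immunoprecipitate Pex7–FLAG. Expect a larger pellet share in the mutant. Poor return from the matrix is the likely reason, although stalling during entry remains possible.

When POT1–GFP alone fails, and only in the depleted mutant, record that the motif is needed under limiting Pex7 and keep it in the construct.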